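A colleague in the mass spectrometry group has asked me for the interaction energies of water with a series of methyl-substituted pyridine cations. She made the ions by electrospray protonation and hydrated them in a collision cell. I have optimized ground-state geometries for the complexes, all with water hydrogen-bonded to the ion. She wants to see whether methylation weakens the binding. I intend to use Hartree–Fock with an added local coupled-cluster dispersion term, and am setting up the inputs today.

The standard route in HFLD takes both the reference energy and the dispersion from one restricted determinant, which can cost accuracy when the ion is a radical. For aromatic radical cations with water, I would take the reference term from unrestricted Hartree–Fock (UHF) and keep restricted orbitals for dispersion alone, unless I found strong spin contamination.

These ions were made by protonation, though. Adding a proton to a closed-shell molecule leaves every electron paired, and water is closed-shell too. There is no unpaired electron to polarize the others, and no choice among open-shell references to make. The resemblance to radical cation hydrates ends with the ring and the charge.

I will go ahead with ordinary restricted Hartree–Fock (RHF) and calculate ΔE_int = E_RHF(complex) − E_RHF(ion) − E_RHF(water) + E_disp. Both fragments get the full complex basis for counterpoise correction, and the dispersion comes from the RHF orbitals of the complex. Because methyl effects may be small, I will use TightPNO settings and compare one complex with DLPNO-CCSD(T) before sending her the trend.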